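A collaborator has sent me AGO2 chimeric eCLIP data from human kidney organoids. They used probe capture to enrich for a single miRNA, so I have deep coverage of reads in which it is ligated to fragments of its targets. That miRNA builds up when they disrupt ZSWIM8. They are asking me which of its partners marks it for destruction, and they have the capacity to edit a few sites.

Although the protocol differs from CLASH, these are still ligation products from mammalian AGO. Peak height blends expression, occupancy and ligation efficiency, and deeper coverage will not turn it into a measure of degradation. I will read each peak simply as a place where the miRNA binds.

What I really want is strong pairing at the miRNA's 3′ end, which shifts AGO into the state that leads to decay. My score will be the minimum free energy between the target and that region alone, and the most negative will win.

Before scoring, I must widen peaks roughly 10 nucleotides upstream, fold the duplexes and filter hard. A site stays if it lies in a UTR or noncoding RNA, matches the seed perfectly, has at most seven mismatches in a row afterward, and pairs at least six bases in a row within the miRNA's final 13. Both paired stretches also need positive vertebrate phyloP.

Success varies by lab, so I will try the scoring on known triggers in an unenriched dataset, then suggest my best three sites for deletion.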